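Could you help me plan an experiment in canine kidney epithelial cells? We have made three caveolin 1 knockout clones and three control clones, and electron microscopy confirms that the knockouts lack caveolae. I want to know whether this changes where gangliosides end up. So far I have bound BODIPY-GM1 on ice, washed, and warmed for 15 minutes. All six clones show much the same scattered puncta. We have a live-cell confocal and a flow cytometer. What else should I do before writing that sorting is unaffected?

You should first challenge the cells with hours of excess lipid. Caveolae bud slowly, so other routes probably account for most of what you see at 15 minutes. Even knockouts with a sorting defect can look normal then. Extending the chase after your cold pulse supplies no more lipid, so do not treat it as a substitute.

1. Incubate every clone with 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C, keeping the probe present throughout.
2. Wash and chase for 1 hour at 37 °C without probe. Add 20 nM LysoTracker Deep Red near the end, and image live.
3. For each cell, divide background-corrected BODIPY intensity within the LysoTracker mask by whole-cell intensity. Estimate chance overlap by shifting one channel more than a punctum's width.
4. Measure total retained probe by flow cytometry.
5. Repeat cold binding and 15-minute uptake alongside. Matching genotypes there argue against unequal labeling or early traffic as explanations.
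6. Vary concentration at a fixed time, then time at a fixed concentration, to find where your genotypes diverge. The minimum effective exposure is unknown.

If your cells behave like mouse fibroblasts, controls will develop a perinuclear, Golgi-like pool, whose identity needs a marker. Knockouts will largely lose it, show bright lysosomal puncta and retain more probe.

To exclude a dye artifact, load 5 µM unlabeled GM1 with 0.2% albumin for 3 hours, and look for inclusions with 0.5 µM Nile red or electron microscopy. Check that probe metabolism by thin-layer chromatography and cleavage of a cathepsin substrate are similar between genotypes.

The evidence is largely qualitative, comes from immortalized mouse fibroblasts, and is mixed across labs. Check it in all your clones, ideally with caveolin 1 restored. A difference would apply to lipid excess and would not establish what happens at normal loads.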